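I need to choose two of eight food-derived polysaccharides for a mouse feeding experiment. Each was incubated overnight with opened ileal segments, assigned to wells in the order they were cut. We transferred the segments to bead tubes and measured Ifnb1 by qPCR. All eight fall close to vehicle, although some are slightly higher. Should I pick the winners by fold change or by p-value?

Neither ranking is safe yet, because your bead tubes received only what held together overnight. Ileum loses villi into the medium, and those fragments can hold all the measurable induction. Your best candidate could be among the apparent failures. Cutting order adds another problem: villi from segments with a Peyer's patch may respond more, favoring whichever compound happened to receive them.

Rerun the screen with each compound and its vehicle control matched for patch status within each mouse. At harvest, work on ice and transfer all the medium, plus gentle PBS rinses of the segment and well, through a wide-bore tip. Begin with a five-minute spin at 500 × g and 4 °C. Lyse the pellet at once and homogenize the segment in another tube.

Calculate 2^−ΔΔCq against matched vehicle for each fraction and segment type, then advance compounds whose induction holds across mice. Check that pellet RNA yield and integrity are comparable, since a compound might alter shedding or survival. Evidence on which fraction responds covers few stimuli, so measure both for all eight.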